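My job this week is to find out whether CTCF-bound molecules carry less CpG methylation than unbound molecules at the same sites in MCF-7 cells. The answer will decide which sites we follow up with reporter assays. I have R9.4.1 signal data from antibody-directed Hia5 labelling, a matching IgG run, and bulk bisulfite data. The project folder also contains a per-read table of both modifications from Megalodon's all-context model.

I will define bound molecules by their 6mA, so I need CpG calls that work equally well with and without it. The existing table fails that requirement. Nearby 6mA disturbs the signal, and under heavy labelling that model's CpG calls can be little better than guesses. My two groups could differ through calling error alone, and I cannot predict the direction.

I will therefore go back to the signal and call CpGs with Nanopolish, whose hidden Markov model remains accurate on labelled DNA. A log-likelihood ratio (LLR) of 1.5 or more means methylated, and −1.5 or less means unmethylated. Anything between stays out of the denominator.

Binding will come from nanoHiMe's 6mA scores in windows near 50 bp. Starting at LLR 32, I will vary the cutoff, weighing sensitivity against the antibody-to-IgG ratio of positive windows within peaks. After matching read names and positions, I can compare methylated fractions between groups at each site.

Before ranking sites, I will check correlation and mean signed difference against bisulfite, inside and outside peaks separately.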